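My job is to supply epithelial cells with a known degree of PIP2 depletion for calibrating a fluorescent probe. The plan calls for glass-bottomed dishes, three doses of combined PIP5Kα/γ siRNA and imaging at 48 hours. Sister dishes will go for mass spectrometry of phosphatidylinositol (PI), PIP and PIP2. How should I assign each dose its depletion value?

Whatever I divide by has to track the amount of material equally at every dose. Otherwise its own behaviour gets written into my scale. Vibrating quartz sensors have a similar arithmetic problem: energy loss per unit frequency shift seems to describe a tethered particle, yet changes with how many bind, because the two signals scale differently.

I would reach for PI, but this knockdown can lower it in viable cells, by an amount I can't predict. If PI fell 20% and PIP2 40%, I would record only 25% depletion and miscalibrate the probe. Even a flat ratio wouldn't show that the cells had compensated.

I'll therefore compare PI against its internal standard and cell counts at every dose, keeping it as divisor only if it is demonstrably steady. Failing that, I'll use standard-corrected PIP2 per cell or per unit protein. If scatter swamps the differences, I'll mark the values undetermined and build the series with 30-minute pan-PIP5K inhibition instead, titrating through micromolar doses, staying clear of the solubility limit and rechecking PI.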